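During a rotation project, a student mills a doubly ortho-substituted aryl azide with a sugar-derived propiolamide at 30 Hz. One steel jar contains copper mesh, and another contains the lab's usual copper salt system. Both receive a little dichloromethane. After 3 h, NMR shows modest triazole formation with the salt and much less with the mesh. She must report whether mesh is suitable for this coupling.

A hasty report would call mesh unsuitable when it has had neither a helpful additive nor enough time.

Question 1. What should she change first?

She should put one equivalent of sodium ascorbate in the mesh jar. Although reducing a metal sounds unnecessary, this can improve a hindered coupling about threefold at the same milling time. Why it works remains uncertain.

Question 2. When can she judge the outcome?

She can judge it once conversion stops increasing. She should allow 6–8 h and integrate against an internal NMR standard at 3, 6 and 8 h. Even with ascorbate, more than half of the eventual product may form after the third hour.

Question 3. Which comparisons would justify her conclusion?

She needs mesh with ascorbate, mesh without it and the salt system, all measured at equal times. A good eight-hour mesh yield would show that mesh is useful, but would not show that it is faster than a salt stopped at three hours. These controls matter because experience with this approach covers very few substrates.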